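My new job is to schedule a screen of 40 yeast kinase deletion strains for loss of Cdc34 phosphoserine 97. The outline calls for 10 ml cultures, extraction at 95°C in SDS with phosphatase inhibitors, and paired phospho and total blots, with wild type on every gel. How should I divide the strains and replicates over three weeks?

A hit here is a missing signal, and every sample shares one preparation. If the preparation itself can remove that signal, replication will only repeat the error. I could use up all my pellets and find that every strain, wild type included, looks like a hit.

That's a real prospect, because heating cells in SDS can leave Cdc34 detectable but its serine 97 signal gone, inhibitors notwithstanding. The cause isn't known, so I can't count on extra fluoride.

The first two days therefore go to one wild-type culture, frozen as two pellets. One gets hot SDS. The other gets three one-minute rounds with glass beads in cold Triton buffer plus inhibitors, and no heating. I'll compare phospho-to-total ratios at 50 µg per lane. Once an extraction gives a clear, specific band, I'll use it for one full replicate each week.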